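Biochemists tend to assume that a working biotin-tagging enzyme will tag itself. AirID, on its own, shows no such labelling although it readily labels a substrate. Self-tagging takes exposed lysines as well as catalysis, and AirID may lack them.

Pharmacologists similarly expect growth signalling to make heart cells bigger. Cells derived from human stem cells can raise the relevant transcripts with no gain in area, possibly through being flat and immature. Both assays carry a hidden second condition.

Exercise.

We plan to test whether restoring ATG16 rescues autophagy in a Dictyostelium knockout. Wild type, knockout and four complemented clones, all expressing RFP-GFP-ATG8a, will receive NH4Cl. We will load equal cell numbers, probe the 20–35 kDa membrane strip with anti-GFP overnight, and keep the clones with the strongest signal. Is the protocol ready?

Solution. Only one form of product can register here, so activity ending in any other form will be lost. Rescue corresponds to catalysis or signalling, and the second condition, like exposed lysines or room to enlarge, is cleavage between the fluorophores. Rescued clones could look blank and be discarded.

Revise the protocol. In NH4Cl-treated Dictyostelium, autophagy can leave RFP-GFP whole at about 54 kDa, outside the strip, and give no detectable free GFP. Probe everything from 20 to 100 kDa and confirm the fragment with anti-RFP. Calculate its share of the combined 54 and 70 kDa anti-GFP signal, and keep clones whose share rises from the knockout's towards that of wild type.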